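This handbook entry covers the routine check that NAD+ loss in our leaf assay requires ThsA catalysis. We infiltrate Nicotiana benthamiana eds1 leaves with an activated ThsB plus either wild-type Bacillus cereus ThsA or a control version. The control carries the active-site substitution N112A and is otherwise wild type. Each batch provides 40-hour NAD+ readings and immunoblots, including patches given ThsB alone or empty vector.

1. Check where the control is mutated. SLOG-pocket substitutions need testing alone against unstimulated wild type, because that domain apparently restrains the enzyme and damaging it can raise activity. N112A disables catalysis and leaves SLOG intact, so use it as usual.
2. Confirm comparable ThsA levels, since missing protein also looks inactive.
3. Confirm that ThsB alone matches empty vector, since producers can consume NAD+ themselves.
4. Compare the two combinations. Depletion with wild type but not N112A shows that the loss requires ThsA catalysis.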